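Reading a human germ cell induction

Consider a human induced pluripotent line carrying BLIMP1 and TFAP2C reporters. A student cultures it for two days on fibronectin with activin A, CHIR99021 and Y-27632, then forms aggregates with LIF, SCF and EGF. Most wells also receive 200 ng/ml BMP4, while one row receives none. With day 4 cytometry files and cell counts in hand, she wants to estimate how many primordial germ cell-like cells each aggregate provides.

Data like these arise in two stages. Activin and WNT signaling first make the cells competent to enter the germ line, and BMP4 then specifies a fraction of them, switching on both reporters.

The meaning of the untreated row depends on the first stage. Where that stage combines BMP4 with a WNT agonist, further BMP4 can suppress induction in some lines. Aggregates without it may then be the most productive and cannot serve as negatives. The student's first medium contains a WNT agonist but no BMP4. Her cells still await their inducing signal, so the conventional dose and control are appropriate.

She should select live single cells, draw the double-positive gate against the BMP4-free row, and apply it unchanged to the treated wells. Multiplying the double-positive fraction by the number of live cells per aggregate gives the yield. She should then check sorted cells for SOX17, POU5F1 and NANOS3, together with reduced SOX2. This pattern supports an early germ cell identity, although it does not establish that the cells can make functional gametes.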